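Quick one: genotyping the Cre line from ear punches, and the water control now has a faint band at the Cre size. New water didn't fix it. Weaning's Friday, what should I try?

It's most likely Cre amplicon carried over into a reagent or pipette, so change everything at once.

- Use fresh master mix and primers, diluting from a clean stock. Order replacement primers today in case that's contaminated too.
- Clean the bench and pipettes with 10% bleach, rinse, and set up with filter tips away from the gel area.
- Keep to about 30 cycles, and include two waters, a known negative and a positive. Leave an empty lane beside the waters to exclude spillover.

If the waters clear but the negative mouse doesn't, remake the lysis buffer and use fresh punches. If the band persists, borrow primers that bind outside your usual amplicon.

Don't call genotypes from the contaminated runs. You can still wean Friday by sex and ear mark, keeping every pup until the rerun is clean.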